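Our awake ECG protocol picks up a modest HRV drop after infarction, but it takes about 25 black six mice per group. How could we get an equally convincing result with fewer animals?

If you record under restraint and aren't tied to black six, try C57BL/6 × 129 F1 hybrids such as B6129SF1/J. Restrained C57BL/6 mice have little HRV to lose, while hybrids can start severalfold higher and fall further. This varies between labs, so compare baselines in your setup, then pilot the infarct effect. About half of infarcted hybrids may die, so switch only if total animal use falls.

Otherwise consider telemetry, which reduces handling stress and noise, though the drop may stay small. Implant 10 to 14 days before baseline, then record for 24 to 48 hours before infarction and at fixed times afterwards. Average many clean, quiet segments from the same circadian phase, excluding ectopic beats.

Either way, choose one primary outcome, such as log RMSSD at four weeks, and report heart rate alongside it. Analyse with baseline as a covariate. A correlation of 0.6 between baseline and follow-up cuts the required number by about a third, taking 25 to roughly 16 or 17. Also confirm infarction by early echo against a preset criterion, since failed ligations dilute the effect.

At 80% power, 25 per group detects a difference of about 0.8 standard deviations. Raising that to 1.2 needs only 12, plus an allowance for deaths. Check the variance in a small pilot before committing.

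If transmitters are too costly or the extra surgery is unacceptable, habituate the mice for a week and average three sessions on separate days per time point. Look at your existing data first: repeats help most when each mouse varies from day to day, while baseline adjustment helps most when mice differ consistently.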